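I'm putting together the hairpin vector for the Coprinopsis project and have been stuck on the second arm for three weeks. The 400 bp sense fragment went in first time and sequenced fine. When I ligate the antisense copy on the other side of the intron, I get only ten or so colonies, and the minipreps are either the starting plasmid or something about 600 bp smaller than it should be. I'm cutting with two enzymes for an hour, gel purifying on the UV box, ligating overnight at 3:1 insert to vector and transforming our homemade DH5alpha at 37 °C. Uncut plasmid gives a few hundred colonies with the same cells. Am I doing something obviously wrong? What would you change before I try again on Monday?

My best bet is that the finished hairpin is unstable in your cells. Inverted repeats are readily deleted in E. coli, and losing about 600 bp just when the second arm goes in fits that well. Your cells are also weak if those few hundred colonies came from a nanogram or more of plasmid, and UV exposure may be costing you most of the remaining good clones.

For Monday, get commercial NEB Stable or SURE 2 cells (Stbl3 also works) and do the recovery, plates and cultures at 30 °C. Give the plates 24 to 36 hours and pick the small colonies too, since deletions often grow faster. Harvest cultures before they sit at saturation.

The starting plasmid probably comes from incomplete digestion. Cut 2 µg for two to three hours, check that each enzyme linearises it alone, and dephosphorylate the vector. Make sure neither enzyme cuts in the sense arm or intron, which could also explain a consistently smaller product. If the insert is a PCR product, allow about six bases beyond each site. Excise bands under blue light, or use a sacrificial marker lane so that your DNA never sees UV. Your 3:1 ratio is fine with about 50 ng of vector.

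Include a vector-only ligation and 100 pg of uncut plasmid, which should give about a thousand colonies or more with adequate cells. Similar counts with and without insert point to background or failed ligation, while extra colonies carrying deletions point to instability. Sequencing one of your small plasmids will show whether the loss ends at a restriction site or within the repeats.

Screen by digest, because PCR across hairpins is unreliable, and sequence each arm after cutting within the intron. If it still fails, move to a lower-copy backbone or a longer spacer, or shorten the arms to about 250 bp.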